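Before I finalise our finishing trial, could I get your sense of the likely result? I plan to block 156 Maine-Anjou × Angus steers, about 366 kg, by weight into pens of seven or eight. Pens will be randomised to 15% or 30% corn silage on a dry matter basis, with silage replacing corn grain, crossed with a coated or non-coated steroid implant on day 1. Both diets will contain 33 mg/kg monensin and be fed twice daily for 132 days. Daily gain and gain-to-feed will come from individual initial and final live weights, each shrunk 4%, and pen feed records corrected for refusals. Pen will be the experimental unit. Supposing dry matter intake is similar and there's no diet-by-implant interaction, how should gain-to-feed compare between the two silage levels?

I'll start with the energy difference. Corn grain supplies roughly 1.5 Mcal of net energy for gain per kg of dry matter, and silage roughly 1.0, so swapping 15 percentage points lowers dietary energy by about 5%. At similar intake, I'd expect around 5 to 6% less true growth. On roughly 210 to 230 kg of gain over 132 days, that is about 11 to 14 kg per steer.

But the scale also weighs digesta. The steers start with comparable fill and finish on different diets, and deducting 4% from everyone leaves almost all of any fill difference in place. Is that difference big enough to matter? The extra silage adds about five percentage points of neutral detergent fibre, or roughly half a kilogram a day. That fibre stays in the gut for a day or two, with many times its weight in water, so my rough estimate is 5 to 10 kg of extra contents. Erasing the growth difference would take the full 11 to 14 kg, but even my estimate hides around half of it, possibly most. Randomisation and accurate feed records won't remove this bias, because the diet itself causes it.

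I therefore expect gain-to-feed from your shrunk live weights to look quite similar between diets, with perhaps a 1 to 3% edge for 15% silage that could easily go undetected. The real advantage in tissue gain is likely nearer 5 to 7%, with the 30% steers showing a lower dressing percentage and lighter carcasses. Before finalising, I'd add hot carcass weights and calculate carcass-adjusted gain-to-feed using one common dressing percentage, such as 63%. If carcass data aren't available, feed all pens a common diet at equal intake relative to body weight for about five days before the final weighing.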